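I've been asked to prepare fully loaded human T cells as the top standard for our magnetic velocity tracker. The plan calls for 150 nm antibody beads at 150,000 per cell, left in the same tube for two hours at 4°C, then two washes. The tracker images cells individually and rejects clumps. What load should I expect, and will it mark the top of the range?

Aggregates would give false high speeds, but the software excludes them.

I'm less comfortable relying on time to finish a reaction in an unchanged mixture. Waiting helps a slow process, but does little once the ingredients able to react have been taken. The beads with the most usable antibody are probably a small share of my dose. Once they're bound, I'd have half-loaded cells, and better-loaded samples would overshoot my supposed maximum.

So I expect roughly 4,000–5,000 beads per cell, where about 10,000 may fit, despite a tube full of free beads. I'll swap the long incubation for three 30-minute rounds, mixing every 10 minutes. Between rounds I'll pellet at 300 × g for 10 minutes, discard the liquid and add fresh beads. A parallel tube will get a fourth round, and I'll accept the standard when that extra round no longer raises iron per cell.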